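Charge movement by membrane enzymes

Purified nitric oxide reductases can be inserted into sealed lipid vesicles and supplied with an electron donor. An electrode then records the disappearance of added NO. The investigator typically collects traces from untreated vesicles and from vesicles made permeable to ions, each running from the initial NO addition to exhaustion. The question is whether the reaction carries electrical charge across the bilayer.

Faster turnover after uncoupling suggests charge transfer, but the customary valinomycin addition can conceal it by inhibiting the enzyme. This is documented for one quinol-dependent reductase, so every new enzyme needs checking. For each ionophore, determine f = rate with ionophore / rate with solvent in detergent, where gradients cannot exist. Select a protonophore with f near 1 and apply it alone to fresh vesicles. The respiratory control ratio is the uncoupled rate over the coupled rate. Read both at one low NO concentration, since levels above roughly 20 µM can disproportionately slow uncoupled vesicles.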